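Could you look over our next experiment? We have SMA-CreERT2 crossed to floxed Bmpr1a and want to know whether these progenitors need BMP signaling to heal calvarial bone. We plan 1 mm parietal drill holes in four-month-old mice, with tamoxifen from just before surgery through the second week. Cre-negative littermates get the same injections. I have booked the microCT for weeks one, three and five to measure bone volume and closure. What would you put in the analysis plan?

Keep the scans as secondary outcomes, and make site-by-site histology primary. Your driver barely touches the dural surface, where about 60% of repair bone forms. Even losing half the bone at the other sites would lower total new bone by only a fifth, and old bone in the scan would shrink that difference further.

1. Put injured reporter mice through your full tamoxifen course. Prespecify the labeled sites, probably the outer surface and leading edge, for the main test.
2. Collect at week five without stripping either surface. Decalcify and prepare central sagittal sections stained with hematoxylin and eosin.
3. Include 0.5 mm of bone beside the hole, or a longer fixed length if new bone extends beyond it.
4. Find the old cortex by its cement line, staining and collagen alignment. Trace outer, edge and dural new bone separately.
5. Average per mouse and compare genotypes at each site.

Expect any direct loss to track the label. Normal dural bone would leave the receptor's role there untested. The 60% figure is provisional, so verify it in your controls.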